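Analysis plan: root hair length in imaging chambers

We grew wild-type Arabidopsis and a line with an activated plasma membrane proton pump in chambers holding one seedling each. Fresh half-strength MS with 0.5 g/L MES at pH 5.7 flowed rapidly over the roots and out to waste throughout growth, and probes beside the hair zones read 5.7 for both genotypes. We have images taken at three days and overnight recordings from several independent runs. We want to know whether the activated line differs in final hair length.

Root hairs end up shorter when the medium around them turns acidic. On still, weakly buffered agar, roots with activated pumps can release enough acid to shorten their own hairs, which can reverse their ranking against wild type. A comparison on such plates needs 10 mM MES alongside the usual 0.5 g/L.

In these chambers, the flow carries released acid away, and the probes show that both genotypes experienced the same external pH. We will therefore compare them directly in the existing images, with no additional buffer condition.

1. Code the files so that the person tracing hairs cannot identify the genotype. Exclude damaged roots before decoding.
2. Select an equivalent stretch of mature root in every image. Hairs near the root tip are still growing and would lower the estimate of final length.
3. Trace every hair in that stretch that is in focus from base to tip, aiming for several hundred per genotype.
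4. Calculate a mean for each seedling. Hairs on one root are not independent, so the seedling is the replicate.
5. Fit a linear model to those means, with genotype as the effect of interest and run as a block. Inspect the residuals for skew and unequal spread.
6. Report activated-line length minus wild-type length with a 95% confidence interval, and plot the seedling means by run.
7. In the recordings, follow about ten hairs per genotype until they stop. Report growth rate and duration separately, because either can change final length.

We will read a difference in either direction as an effect of genotype under perfusion at pH 5.7.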